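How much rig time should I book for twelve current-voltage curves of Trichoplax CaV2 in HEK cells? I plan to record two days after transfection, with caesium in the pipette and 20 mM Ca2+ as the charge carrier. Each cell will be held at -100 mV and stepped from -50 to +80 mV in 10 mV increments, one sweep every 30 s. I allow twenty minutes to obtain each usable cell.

Best answer: Your schedule depends on whether one ordered pass through each specimen can be trusted. If responses dwindle with repetition, late settings read low, and you need time to deal with that.

This channel does behave that way in Ba2+. For unknown reasons, the current shrinks with successive pulses despite 60 s rests, distorting the curve unless each step is preceded by 50 ms at -200 mV. Your carrier, though, is Ca2+, and those currents are stable at 30 s intervals. The ordinary ascending series is fine as written.

Fourteen sweeps take about seven minutes. Adding your twenty gives 27 minutes per cell, or roughly five and a half hours for twelve. Book two three-hour sessions and aim for six cells in each.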